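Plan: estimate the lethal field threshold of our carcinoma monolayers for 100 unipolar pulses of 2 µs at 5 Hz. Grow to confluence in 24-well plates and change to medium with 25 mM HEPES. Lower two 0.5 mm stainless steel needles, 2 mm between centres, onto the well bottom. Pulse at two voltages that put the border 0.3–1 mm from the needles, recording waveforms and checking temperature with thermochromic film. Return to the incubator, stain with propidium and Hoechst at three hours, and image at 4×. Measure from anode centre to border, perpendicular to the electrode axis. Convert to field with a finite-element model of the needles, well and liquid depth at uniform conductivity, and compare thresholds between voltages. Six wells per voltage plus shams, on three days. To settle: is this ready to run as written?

The border only gives us a field threshold if heat and electrode chemistry stay too weak to set it, so we need their sizes. Taking a rough threshold of 1.5 kV/cm, this geometry calls for about 400 to 1,000 V. With medium at 1.5 S/m and an assumed depth of 2 mm, resistance is around 200 ohms, giving 2 to 5 A. The pulses total only 200 µs, so we pass roughly 0.4 to 1 mC.

That charge makes at most about 4 to 10 nmol of acid at the anode. The liquid within the nearer border holds roughly 40 nmol of HEPES, and that within the farther border roughly 240 nmol, with nearly half able to accept protons. Buffer therefore exceeds acid severalfold at both voltages. Chlorine species and dissolved metal draw on the same small charge and should mostly react near the needle, so chemistry is unlikely to set the border.

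Heating comes to roughly 1 J at most, or about half a degree across the well. At the border we expect around 2 °C from local dissipation. The needle surfaces will run hotter, but heat spreads a millimetre or more during the twenty-second train, and the film checks for unexpected warming.

Uniform conductivity is reasonable because a monolayer roughly 10 µm thick carries almost none of the current beneath millimetres of medium. Pixels of a few micrometres are adequate for distances of hundreds, and recorded waveforms give us the delivered voltage. Reversible pores generally reseal within minutes, so propidium at three hours should mainly mark dead cells. Some may die later, which simply makes this a three-hour threshold. Comparing voltages also tests the interpretation, since a chemical or thermal border would be unlikely to fall at the same field twice.

I am fairly confident that none of these risks is large enough to distort the estimate materially. We should go ahead as written, with agreement between the two voltages supporting a threshold set by the field.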